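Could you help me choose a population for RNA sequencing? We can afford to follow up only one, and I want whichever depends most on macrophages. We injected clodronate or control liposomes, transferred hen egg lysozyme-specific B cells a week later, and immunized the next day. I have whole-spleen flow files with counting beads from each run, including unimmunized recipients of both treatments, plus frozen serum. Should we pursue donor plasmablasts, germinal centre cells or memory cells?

Most people would rank the populations by their drop in cells per spleen. That could commit your budget to a population with no specific need for macrophages. Clodronate can remove much of the splenic B cell compartment, even when immunization comes eight days later, making every population look poorly primed. You need to know which, if any, falls further than B cells generally.

First, use the beads to calculate total lymphocytes and B cells per spleen, and report these in their own panel. Extend the B cell gate to CD138-positive cells with dim CD19. Reports of this loss are few and labs disagree, so look for it in your files. If cellularity is unchanged, counts will serve.

Second, and most importantly, if the compartment has contracted, express each population as 100 × its donor events ÷ all B cell events in that mouse. Where donors are a sizeable fraction of B cells, divide by host B cells.

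Third, examine the unimmunized recipients, since your donors arrived after depletion and may have escaped the loss. If donor frequencies agree between treatments, keep the percentages. If donor counts agree while host cells fall, return to counts, because percentages would flatter the clodronate group. If neither agrees, divide each responding count by the mean unimmunized donor count for its treatment.

Fourth, work out each population's percentage of all donor cells. Uniform loss leaves this mix alone, whereas a selective defect shifts it.

Fifth, compare the logged normalized values with run as a blocking factor, showing individual mice beside the totals and donor mix.

Sequence the population with the clearest fall in both its corrected value and its donor share. Serum antibody can back up a plasmablast choice, although it also depends on compartment size. If everything merely follows total B cells, these data do not single out a candidate.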